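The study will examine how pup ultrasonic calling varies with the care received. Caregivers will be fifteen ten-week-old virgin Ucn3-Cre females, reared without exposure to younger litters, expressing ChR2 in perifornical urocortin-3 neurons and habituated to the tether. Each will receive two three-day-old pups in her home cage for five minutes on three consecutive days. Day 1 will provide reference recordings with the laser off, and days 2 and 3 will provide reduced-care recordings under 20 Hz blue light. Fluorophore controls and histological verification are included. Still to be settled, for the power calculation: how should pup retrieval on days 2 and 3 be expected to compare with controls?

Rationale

The expected contrast rests on perifornical urocortin-3 neurons promoting pup neglect and opposing the circuitry for parental care. Stimulating them in a virgin female should, on that basis alone, lower retrieval. The calculation, however, must describe these females as they will be on days 2 and 3.

Technical explanations for a misleading difference are reasonably well covered. Tether habituation limits interference with carrying, fluorophore controls account for light and heating, and histology identifies missed targets. Stimulation at 20 Hz is within the working range of ChR2. Pup age is also unlikely to decide the outcome, because three-day-old pups call readily and depend on being carried, and any change across days applies to both groups.

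A floor effect deserves more thought, since inexperienced females may be slow to retrieve within five minutes. Laboratory virgin females are nevertheless often spontaneously parental in their home cage, and they improve with repetition. Controls should therefore retrieve fairly well by the second and third sessions.

That improvement exposes the main difficulty. The females are naive only on day 1, when the laser is off. The reference session lets them investigate, retrieve and tend pups unopposed, and such experience can durably strengthen preoptic parental circuits that restrain pup avoidance and aggression. Stimulation then has to overturn an acquired response, which is likely to be harder than biasing a first encounter. Five minutes is a short exposure, so some suppression could survive, particularly in females that never retrieved on day 1. Even so, an effect size appropriate to naive animals cannot safely be carried over.

The planning forecast, held with moderate confidence, is that retrieval on days 2 and 3 will be close to control levels, with at most a modest delay. Fifteen females should not be assumed to provide a reduced-care contrast under this schedule. Stimulation should instead begin at the first pup encounter, with reference recordings supplied by equally naive fluorophore controls receiving the same light.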